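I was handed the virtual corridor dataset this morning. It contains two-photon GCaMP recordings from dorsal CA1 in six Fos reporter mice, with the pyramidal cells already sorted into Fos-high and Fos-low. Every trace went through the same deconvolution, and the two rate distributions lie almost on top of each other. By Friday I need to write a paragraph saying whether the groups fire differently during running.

I can't call this equal firing. In slices, Fos-induced CA1 cells produce less fluorescence per spike despite similar kinetics and intrinsic electrophysiology, so our deconvolution probably undercounts them. The overlap hints that they fire more, or in another pattern. That evidence is thin, so I should patch and image both groups with our indicator, trigger known spikes, and calculate g, the high-to-low ratio of integrated signal per spike. If responses are roughly linear, I'll divide our high-to-low ratio of integrated ΔF/F per second by g. Friday's paragraph will say that inferred rates were similar but true Fos-high rates may be higher.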